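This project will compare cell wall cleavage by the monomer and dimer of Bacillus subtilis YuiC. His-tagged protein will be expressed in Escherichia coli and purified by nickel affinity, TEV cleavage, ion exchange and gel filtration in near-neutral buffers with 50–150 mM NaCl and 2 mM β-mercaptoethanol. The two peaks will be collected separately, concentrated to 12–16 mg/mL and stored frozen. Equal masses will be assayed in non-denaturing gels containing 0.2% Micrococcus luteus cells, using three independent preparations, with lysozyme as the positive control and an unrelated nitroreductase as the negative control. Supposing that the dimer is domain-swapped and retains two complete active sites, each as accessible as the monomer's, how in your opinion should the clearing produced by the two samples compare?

Counting sites first, I get the same number in equal masses, since the dimer has twice the mass and twice the sites. At roughly 20 kDa per chain, 5 µg supplies about 0.25 nmol either way.

Could the forms interconvert? The stocks approach millimolar concentration, and freezing concentrates them further. However, swapping requires substantial unfolding, and separate gel filtration peaks imply exchange slower than the run. Mild buffers and cold storage should keep it slow. Even appreciable mixing would conserve the active sites and leave the prediction unchanged, and a thawed aliquot on gel filtration would reveal it.

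Substrate could run out sooner. A 10 µL band contains about 20 µg of cells, or very roughly 5 nmol of wall disaccharide, so tens of turnovers could clear it. Long incubations would then hide modest rate differences, but would not create one. The dimer should diffuse only about 20% more slowly, changing halo spread by roughly 10%.

I expect both samples to produce clear zones of broadly similar strength, with no twofold advantage for the dimer, although their positions after electrophoresis may differ. That would support both forms being active. To claim similar rates, I would compare lower loadings before clearing is complete.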